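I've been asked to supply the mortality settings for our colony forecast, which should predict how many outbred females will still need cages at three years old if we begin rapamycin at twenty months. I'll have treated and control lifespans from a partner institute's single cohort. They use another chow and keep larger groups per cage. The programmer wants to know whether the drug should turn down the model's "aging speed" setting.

That setting is the Gompertz slope, and I can't justify changing it from one cohort. In diverse females, rapamycin's hazard reduction, about a quarter, can repeat across housing and diets while its division between slope and baseline changes greatly. A tiny P value wouldn't make their slope ours.

I'd need the flattening to recur independently under conditions like ours, with effect sizes compared directly from twenty months. For now, I'll send the Cox hazard ratio, run constant-ratio and flatter-slope forecasts with equal overall benefit, and reserve cages for whichever predicts more survivors.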